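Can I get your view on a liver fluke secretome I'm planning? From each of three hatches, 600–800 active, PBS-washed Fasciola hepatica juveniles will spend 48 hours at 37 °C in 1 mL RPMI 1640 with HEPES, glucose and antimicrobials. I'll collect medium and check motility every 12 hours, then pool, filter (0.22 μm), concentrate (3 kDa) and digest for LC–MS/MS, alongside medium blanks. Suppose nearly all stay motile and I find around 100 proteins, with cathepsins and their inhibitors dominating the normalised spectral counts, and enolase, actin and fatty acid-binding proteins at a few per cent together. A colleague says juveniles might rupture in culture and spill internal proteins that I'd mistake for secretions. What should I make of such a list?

I would treat that list as a credible excretory/secretory profile of juvenile flukes, dominated by cathepsins and their inhibitors.

For rupture to explain it, damaged worms would have to supply much of the protein. You would then expect accumulating immobile or broken juveniles and a mixture resembling whole-worm extract, with hundreds of proteins and prominent actin, tubulin, paramyosin, glycolytic enzymes, histones and ribosomal proteins. Instead, nearly all remain motile at the 12-hourly checks, and enolase, actin and fatty acid-binding proteins together make up only a few per cent. A handful of ruptured worms could contribute to that minor fraction, but they could not readily produce so much cathepsin while releasing so little of their abundant structural and cytosolic protein.

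Juveniles release cathepsins B and L from the gut for invasion and feeding, so the dominant signal fits their biology. Live flukes also shed enolase, actin and fatty acid-binding proteins in vesicles and tegumental material, making modest amounts unsurprising. Go ahead as planned, and report the motility figures alongside the blank-filtered list.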